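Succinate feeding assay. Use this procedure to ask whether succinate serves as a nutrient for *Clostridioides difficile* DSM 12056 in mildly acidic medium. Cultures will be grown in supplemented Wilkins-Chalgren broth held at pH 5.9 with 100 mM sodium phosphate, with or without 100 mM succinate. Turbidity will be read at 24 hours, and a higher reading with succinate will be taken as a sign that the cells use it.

1. Prepare tubes with and without succinate at 0, 10, 50 and 100 mM phosphate. Here, 100 mM phosphate and succinate are each harmless alone but together remove roughly three quarters of the turbidity, for reasons still unsettled. A buffer-only control misses this.
2. Record starting and final pH, because drift can mimic an acid effect.
3. Compare each succinate tube with its succinate-free partner, so that buffer strength is equal.
4. If succinate's effect shifts with phosphate at comparable pH, weaken or replace the buffer. Confirm that pH holds and the shift disappears before judging nutrient use.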